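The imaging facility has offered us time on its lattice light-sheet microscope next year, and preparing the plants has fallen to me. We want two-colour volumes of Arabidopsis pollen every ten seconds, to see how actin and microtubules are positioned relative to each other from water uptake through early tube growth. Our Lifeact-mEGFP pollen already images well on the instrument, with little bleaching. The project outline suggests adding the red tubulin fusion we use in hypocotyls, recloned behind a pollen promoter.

In Arabidopsis pollen grains, fluorescent tubulin gives mostly diffuse signal even where antibodies show microtubule arrays. I cannot count on better optical sectioning to recover them. Nor should I spend a generation on pollen isoforms, native promoters or mutant backgrounds, since those leave grains diffuse too. EB1 fusions also fail. My red channel should therefore use the MAP4 microtubule-binding domain (MBD).

First, I will trace the domain's provenance, because the standard one is mammalian and the pollen version has been called Arabidopsis-derived. Then I will put LAT52::mCherry-MBD, fluorophore first, into a binary vector and transform wild type.

Next comes selection. I want moderate fluorescence and visible filaments in both grains and tubes, as a good tube tells me little about the grain. I will make that line homozygous.

Before crossing, I will set images of both stages beside anti-β-tubulin staining of untransformed pollen and drop any line with surplus bundles. I will also measure germination, elongation rate and fertility, remembering that tubes can grow nearly normally with no microtubules at all. About 15 minutes in 1.5 μM oryzalin should abolish the red filaments. A line that passes gets crossed to Lifeact-mEGFP.

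At the microscope, I need to keep dry grains in a humid dish, start acquisition and then add germination medium with 0.5% agarose. I will rehearse this with the facility's holder. An initial haze is expected. Faint filaments should surround the vegetative nucleus and sperm cells after a minute or two, develop into a cage and enter the tube at around 6.5 μm. Later I expect long shank bundles, short subapical filaments and an almost bare tip.

The evidence is qualitative, and reports from other labs conflict, so I will test all this on our confocal first. MBD could subtly change dynamics, and mScarlet-TUB4 would give me a cross-check for the tube stage.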